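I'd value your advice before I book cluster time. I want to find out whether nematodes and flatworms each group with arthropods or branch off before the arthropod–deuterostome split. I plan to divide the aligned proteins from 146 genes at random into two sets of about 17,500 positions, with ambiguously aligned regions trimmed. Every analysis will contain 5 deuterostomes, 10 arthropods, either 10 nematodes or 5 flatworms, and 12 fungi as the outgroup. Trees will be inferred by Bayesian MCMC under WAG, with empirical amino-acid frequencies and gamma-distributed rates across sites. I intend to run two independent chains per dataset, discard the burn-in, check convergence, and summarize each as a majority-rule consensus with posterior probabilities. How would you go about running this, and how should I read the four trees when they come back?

The fungal outgroup catches my eye first. It sits on a very long branch, and both nematodes and flatworms evolve quickly, which invites long-branch attraction. Would WAG with gamma cope? Gamma lets sites differ in rate, but every site still shares the same amino-acid frequencies. Many real sites alternate among just two or three residues, so long branches match by chance far more often than WAG expects, and it reads those matches as ancestry.

That pulls the worms towards the fungi, which is exactly one of your two hypotheses. I would expect all four trees to put them below the arthropod–deuterostome split, probably with high posterior probabilities, even if both are protostomes. Your checks wouldn't reveal this. Random halves share the bias, and two chains can converge perfectly well on the same wrong tree.

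So I would change the design before booking. Add closer outgroups, such as choanoflagellates and especially cnidarians, and include the slowest-evolving worms available. Run a site-heterogeneous model such as CAT or CAT-GTR alongside WAG, keeping your paired chains and allowing considerably more time. Compare the models by cross-validation and by how well they predict the number of different amino acids per site.

If the worms move next to arthropods with closer outgroups and a better-fitting model, treat the early branching as an artefact. Four agreeing WAG trees rooted on fungi alone would not establish that they diverged early.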